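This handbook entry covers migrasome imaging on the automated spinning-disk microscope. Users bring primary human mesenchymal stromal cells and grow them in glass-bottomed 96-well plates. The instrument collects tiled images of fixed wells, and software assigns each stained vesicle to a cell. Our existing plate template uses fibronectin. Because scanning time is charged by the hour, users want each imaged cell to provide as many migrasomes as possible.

Most people first fill a plate with increasing doses of fibronectin. Extra fibronectin is unlikely to make more cells form fibres, and a dose series cannot reveal a better material. Fibronectin is chosen to support migration, yet these cells also generate migrasomes at retracting edges while stationary. Make poly-L-lysine your starting surface.

1. **Apply poly-L-lysine at 5 µg/cm².** It tends to give more migrasomes per cell than fibronectin, collagen IV or laminins, probably through firmer anchoring. Multiply 5 by the wetted area in cm² and divide by the volume in mL to obtain µg/mL. Covering 0.32 cm² with 0.05 mL takes 32 µg/mL.
2. **Reserve wells for fibronectin at 5 µg/cm².** Support for the ranking is limited and confined to marrow-derived cells, so you need your own reference.
3. **Seed passages 3–5 sparsely in low-glucose DMEM with 10% fetal calf serum.** The software cannot reliably assign overlapping networks.
4. **Fix with paraformaldehyde at about 24 hours.** Longer culture can leave fewer migrasomes on cells and more lying detached.
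5. **Stain with fluorescent wheat germ agglutinin, and check some wells for TSPAN4.** The lectin also labels other membranes.
6. **Extend the tiles and search mask around the entire cell.** A stationary cell may have fibres on every side.
7. **Inspect detection along fibres, at junctions and at tips.** A strict roundness filter will discard small, triangular early migrasomes. Log detached ones separately, since their source is uncertain.
8. **Export the fraction with fibres, the fraction with migrasomes and the count per cell.** These can favour different surfaces. Collect over 150 cells per replicate for fractions and over 50 for counts.
9. **Run three independent experiments.** Adopt the coating with the consistently higher median count, since one plate may mislead.

Projects requiring migration trails or a physiological matrix should use fibronectin or laminin-411.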